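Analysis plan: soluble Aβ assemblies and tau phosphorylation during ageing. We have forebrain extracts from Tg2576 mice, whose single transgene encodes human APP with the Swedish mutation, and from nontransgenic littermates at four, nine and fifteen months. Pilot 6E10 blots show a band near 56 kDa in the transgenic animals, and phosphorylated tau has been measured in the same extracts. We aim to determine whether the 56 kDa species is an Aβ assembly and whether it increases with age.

The tau measured in these extracts is the animals' own mouse tau, because Tg2576 carries only an APP transgene. In models that also express human tau, a band at this position calls for a tau-only transgenic lane, since limited evidence suggests that such brain can give a 6E10 signal near 55 kDa without human APP. That concern does not apply here. Nontransgenic littermates are the appropriate negative control, and the analysis will follow the usual course.

1. We will load equal amounts of protein from identically prepared extracts, with every age and both genotypes represented on each gel. Synthetic Aβ will confirm that detection works, and a pooled transgenic extract will link the gels.

2. We will stain each membrane for total protein and then probe with 6E10, using a dilution series to choose an exposure within the linear range.

3. A duplicate membrane will receive secondary antibody alone, because mouse IgG heavy chain runs at about 50 kDa. If it appears, we will deplete IgG from the extracts and repeat the blot.

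4. Because 6E10 also recognises APP and some of its fragments, we will probe another membrane with an APP C-terminal antibody. Any signal near 12 kDa will be checked against C99.

5. We will test whether Aβ40 or Aβ42 end-specific antibodies recover the 56 kDa species.

6. An analyst blind to age will subtract local background and normalise the band to total protein and the pooled extract. Ages will be compared by analysis of variance, with the mouse as the unit.

We will report the band as an Aβ assembly if it is absent from littermates, requires the primary antibody, lacks APP C-terminal reactivity and is recovered by an end-specific antibody. Otherwise, we will describe it by its apparent mass and leave its identity open.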